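A molecule can be plentiful and still look rare if something covers the spot where its probe binds. Today's reading on Pseudomonas biofilms gave me an example. Messenger RNA lies along DNA fibres outside the cells, yet fluorescent probes barely find it, because the DNA shields it. Partial digestion of the DNA brings it into view. Any dark region in an image could, I suppose, be a region of poor access.

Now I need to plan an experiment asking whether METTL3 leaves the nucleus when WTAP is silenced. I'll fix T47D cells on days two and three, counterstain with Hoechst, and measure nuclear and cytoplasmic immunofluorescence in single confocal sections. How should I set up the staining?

I too will be locating something by binding, while its surroundings change. METTL3 corresponds to the RNA, and a partner or fold might shield it. If the cytoplasmic pool is hidden, I'll mistake an exit for simple loss.

The analogy can't choose my antibody. For that I need the particular fact that Abcam ab195352 largely fails to stain cytoplasmic METTL3, despite passing knockdown tests and detecting it on blots. Shielding is unproven here, and no uncovering step is established. I'll therefore use Proteintech 15073-1-AP, which stains both pools. On both days I'll fractionate and blot sister cultures, and I'll check that tagged METTL3 shows the same shift by anti-tag and anti-METTL3 staining under my fixation.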